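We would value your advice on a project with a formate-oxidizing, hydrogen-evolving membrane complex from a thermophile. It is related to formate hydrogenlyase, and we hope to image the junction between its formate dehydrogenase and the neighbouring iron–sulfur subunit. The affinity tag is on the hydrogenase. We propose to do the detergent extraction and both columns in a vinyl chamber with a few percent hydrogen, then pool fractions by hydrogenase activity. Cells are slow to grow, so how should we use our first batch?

Split that batch, purify half in air and half in the chamber, and pool by subunit content. Keep lysis, timing and temperature the same. After gel filtration, check that the dehydrogenase co-elutes, confirm its identity by mass spectrometry, and compare both activity and its ratio to the tagged subunit.

The warning comes from E. coli formate hydrogenlyase. Anaerobic purification under hydrogen gives a very active hydrogenase from which essentially all the formate dehydrogenase has gone, so pooling by activity says nothing about your junction. Does reducing the complex loosen that subunit? My best guess is that it does.

In air, the E. coli enzyme keeps enough of the subunit to show its contacts, though with an impaired [NiFe] site, more membrane-arm loss and some 20-fold less hydrogen uptake. Will a thermophile's complex follow suit? I would expect a similar pattern, and the split will tell you.

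If air gives better retention, image that material and report the junction as air-exposed, keeping the chamber half for activity measurements.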